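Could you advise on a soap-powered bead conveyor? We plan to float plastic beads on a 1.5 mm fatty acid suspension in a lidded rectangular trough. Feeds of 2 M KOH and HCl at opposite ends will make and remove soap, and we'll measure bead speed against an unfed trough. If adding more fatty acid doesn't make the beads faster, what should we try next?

Draughts would be most people's first thought, but your lid excludes them.

I'd look at the comparison, which removes an entire input to test one of its actions. Any side effect of that input then looks specific. Flies overexpressing an enzyme in clock cells can shift their daily activity, yet unrelated proteins can do likewise, possibly through the burden of production.

Your burden is two concentrated streams, so you could be optimising soap that contributes little speed. In shallow round wells, molar acid and base can drive paired vortices without surfactant, possibly by buoyancy. Movement away from the alkali doesn't establish Marangoni driving.

For your trough that's only a suspicion. Test it by leaving out the fatty acid, with feeds and depth unchanged. Compare two-minute velocity maps, and score bead clustering separately. Circulation that persists doesn't require soap, even if clustering does.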